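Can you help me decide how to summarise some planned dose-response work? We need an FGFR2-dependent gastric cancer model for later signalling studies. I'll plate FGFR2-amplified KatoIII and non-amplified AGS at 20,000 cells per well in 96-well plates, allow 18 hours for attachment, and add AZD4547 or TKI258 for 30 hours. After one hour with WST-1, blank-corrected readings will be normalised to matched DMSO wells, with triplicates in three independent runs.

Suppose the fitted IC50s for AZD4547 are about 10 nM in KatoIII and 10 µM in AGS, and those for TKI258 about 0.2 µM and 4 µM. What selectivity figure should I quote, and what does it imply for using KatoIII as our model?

Dividing the AGS IC50 by the KatoIII value gives about 1,000-fold for AZD4547 and 20-fold for TKI258. Could KatoIII just be easier to inhibit with any drug? General differences in sensitivity are usually severalfold and should shift both compounds broadly alike. Even if the entire TKI258 difference were nonspecific, AZD4547 would retain a further 50-fold margin. Moreover, 10 nM is in the range where AZD4547 inhibits FGFRs in cells, and the wider window belongs to the more selective inhibitor. TKI258 hits several other kinases, so its narrower window is expected. General drug sensitivity cannot reasonably account for this pattern.

Quote approximately 1,000-fold selectivity for KatoIII over AGS with AZD4547 (10 nM versus 10 µM), and report 20-fold for TKI258 separately. Describe these as 30-hour WST-1 IC50 ratios, with intervals from the three runs. Together with the amplification, they strongly support FGFR2 dependence, so go ahead with KatoIII as your model, using AZD4547 as the main inhibitor and AGS as the insensitive comparator.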